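Living things bring their earlier circumstances into an experiment, and these can obscure a genetic difference.

Ordinary mouse chow contains enough vitamin A to induce the protein Stra6 in brain vessels. Delete the receptor responsible, and much Stra6 remains weeks later, possibly because existing protein survives. Mutant and control thus look misleadingly alike. Any state established before a comparison begins could do the same.

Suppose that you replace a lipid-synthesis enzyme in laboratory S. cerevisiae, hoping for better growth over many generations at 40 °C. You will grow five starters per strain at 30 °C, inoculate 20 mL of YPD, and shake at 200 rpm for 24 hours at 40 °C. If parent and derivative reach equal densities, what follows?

Here, too, both groups enter the test already equipped by a shared past.

| Part | Mice | Yeast |
|---|---|---|
| Earlier condition | Vitamin-rich chow | Growth at 30 °C |
| Genetic change | Receptor deletion | Enzyme replacement |
| Possible, unproven leftover | Stra6 protein | Enzymes and lipids |
| Tempting conclusion | The receptor matters little | The replacement is useless |

Little follows about sustained growth, because a benefit can take until about the third day to appear. The remedies differ, however. Mice are reared without the vitamin, since waiting is unreliable, whereas yeast can be kept dividing under the test conditions.

Maintain each starter as its own lineage at 40 °C. Record OD600 every 24 hours and reset it to 0.1 in fresh YPD, for about seven passages. Plot them all, and add more if either strain is still changing. Then compare the stable densities by Welch's t-test, with each lineage contributing its mean for the final three passages.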